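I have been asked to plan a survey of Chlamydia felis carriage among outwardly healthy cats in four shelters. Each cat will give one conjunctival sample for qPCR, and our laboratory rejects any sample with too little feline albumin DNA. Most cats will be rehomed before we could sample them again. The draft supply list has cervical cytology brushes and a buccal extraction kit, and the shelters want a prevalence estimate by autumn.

The estimate rests on getting enough cells at the only attempt, because the organism lives inside them. So I need to settle the collection device first, and I will replace those brushes with small flocked swabs. On healthy feline conjunctiva I can expect roughly five times more host DNA from the soft swab, even when a cat is fully anaesthetised. Stiff bristles help detach cells, but a device must also reach the mucosa, hold the cells and give them up during extraction.

The evidence covers few products, so I will check ours before ordering in bulk. Uninfected cats with uninflamed eyes will get the swab in a randomly chosen eye and the brush in the other. After duplicate albumin qPCR, I will subtract swab Ct from brush Ct for each cat, check normality and run a paired t-test. The yield ratio is (1 + E)^(mean difference), with efficiency E taken from a standard curve.

Then I can fix one device for all four shelters. I will report prevalence as PCR positivity, without claiming improved sensitivity, which would need a comparison in infected cats.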